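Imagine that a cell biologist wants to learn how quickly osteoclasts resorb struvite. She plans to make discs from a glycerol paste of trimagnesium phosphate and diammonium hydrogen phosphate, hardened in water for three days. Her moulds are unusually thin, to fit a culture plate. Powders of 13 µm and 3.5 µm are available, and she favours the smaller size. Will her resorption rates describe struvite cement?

1. What threatens her interpretation?

In such pastes, the finer powder nearly eliminates struvite in favour of dittmarite, without reducing leftover powder. She risks measuring resorption of a different material.

2. What should she check before seeding cells?

She should set both powders' pastes in her thin moulds for three days and compare all three phases by X-ray diffraction.

3. Which discs should she use?

If the fine discs match the coarse ones in struvite at this thickness, either will serve. If they contain less, she should use the 13 µm powder.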